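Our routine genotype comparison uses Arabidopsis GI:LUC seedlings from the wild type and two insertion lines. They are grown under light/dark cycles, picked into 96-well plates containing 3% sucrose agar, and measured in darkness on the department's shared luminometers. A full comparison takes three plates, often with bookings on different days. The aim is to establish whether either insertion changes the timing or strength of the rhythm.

1. Sow separately for each booking, so that seedlings are six days old on the day. Filling all plates together saves effort, but three extra light/dark cycles in the wells can make GI:LUC peak about four hours late and mimic a phenotype.

2. Pick all three genotypes into each plate late in the day and record from that dusk. Allow no recovery days, because a short, equal stay is our main protection.

3. Analyze one fixed window of at least three cycles by FFT nonlinear least squares, so that runs are comparable. Take phase at the second peak and precision as the standard deviation of period.

4. Log the percentage of unfitted seedlings and include them in mean relative amplitude error (RAE), using (sum of fitted RAEs + number unfitted) / total seedlings. Higher means weaker, and exclusions would hide the poorest rhythms.

5. If a booking slips, note the wait and compare wild-type phase, damping and failures with promptly recorded, age-matched controls. Waiting can also weaken rhythms, although that evidence rests mainly on CCR2:LUC.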